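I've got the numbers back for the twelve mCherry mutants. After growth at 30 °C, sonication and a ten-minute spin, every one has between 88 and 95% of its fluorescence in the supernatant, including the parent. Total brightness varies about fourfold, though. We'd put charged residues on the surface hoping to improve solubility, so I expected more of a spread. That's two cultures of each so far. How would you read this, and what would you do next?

I wouldn't call them all soluble yet, because sonication may be hiding the spread. Fluorescent proteins can be bright while aggregated, and sonication can move that material into the supernatant, probably as particles too small to pellet. The parent may also simply be soluble already, leaving no room to show an improvement. With two cultures each, I wouldn't rank anything between 88 and 95%.

Next, I'd extract with mild detergent. The sonication effect doesn't hold everywhere, so check by splitting cultures and lysing both ways, with mEGFP as a soluble control. Rock cells gently in 4 mL of B-PER per gram for 15 minutes at room temperature, spin above 20,000 g for 10 minutes and resuspend the pellet to the same volume. Rank by the fraction of fluorescence in the supernatant. If mEGFP extracts well both ways but a mutant needs sonication, suspect aggregation.

Fluorescence also misses dark inclusion bodies, so the fourfold brightness range is interesting, provided it holds in both cultures after correcting for OD600. Run total, supernatant and pellet samples on a gel, loading equal cell equivalents. A dim mutant with a heavy pellet band has a folding problem, while one with little protein anywhere is poorly expressed or degraded. A normal soluble band with low fluorescence points to slow maturation or lower intrinsic brightness. Reread the lysates after a night in the fridge with some air above them, since slow maturers will catch up. Boiled mCherry partly cleaves at the chromophore, so don't mistake extra bands near 20 and 10 kDa for proteolysis.

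If they still tie in detergent, make the test harder. Grow three or four independent colonies of each at 37 °C with strong induction, including the parent in every run, and measure both soluble fluorescence per OD and the split on a gel. If you have a troublesome fusion partner in mind, testing that fusion is more informative still. If the goal is behaviour at high concentration, purify the parent and the best three, concentrate them to about 10 mg/mL and compare them by size exclusion, because small aggregates survive a ten-minute spin even after gentle lysis.

Take forward the mutants that match the parent's brightness and beat it in detergent or under stress. If none does, keep the parent, which is a hard protein to improve on for solubility.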